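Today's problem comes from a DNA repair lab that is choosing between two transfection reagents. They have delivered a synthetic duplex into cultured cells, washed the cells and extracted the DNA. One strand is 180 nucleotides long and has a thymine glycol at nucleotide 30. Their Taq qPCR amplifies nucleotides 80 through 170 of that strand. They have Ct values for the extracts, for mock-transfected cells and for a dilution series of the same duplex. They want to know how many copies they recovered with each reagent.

Keep these primers and read the copy numbers from the standard curve in the ordinary way.

First, plot the Ct of each standard against the base-ten logarithm of its copy number, and fit a line. Calculate the efficiency as 10^(−1/slope) − 1. A slope near −3.3 means that the product doubles each cycle. Second, check that the mock extract and a water blank are negative or come up far later than the samples, and that you have a single product. Third, dilute an extract tenfold. It should move by about 3.3 cycles, and a much smaller shift suggests inhibition. Fourth, for samples within the range of the standards, calculate copies = 10^((Ct − intercept)/slope). Finally, scale for dilution and for the share of the extract you assayed, and compare the reagents across independent transfections of equal cell numbers.

Some of you expected the thymine glycol to call for a special primer. It does when the question is what fraction has been repaired. That measurement needs damaged molecules to amplify poorly, and Taq copies through this lesion often enough to make some of them look repaired. You would then use non-proofreading Taq with a primer that covers the lesion and ends one nucleotide past it, which can separate the two forms by roughly five or six cycles.

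But look at the coordinates. The lesion is at 30, and the amplicon runs from 80 to 170. Taq makes a complete, amplifiable copy of that region without ever having to cross the damaged base. Repaired and unrepaired molecules therefore count equally, which is just what a total requires. There is no read-through background to subtract.

So report recovered copies for each reagent, with the variation between transfections. Those numbers answer the lab's question, though they say nothing about how much repair occurred.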